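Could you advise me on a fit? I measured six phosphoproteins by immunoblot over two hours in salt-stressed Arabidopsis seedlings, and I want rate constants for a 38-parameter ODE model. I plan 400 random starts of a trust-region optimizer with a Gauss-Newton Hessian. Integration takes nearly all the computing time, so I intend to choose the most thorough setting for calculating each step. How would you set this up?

Restrict each step to a plane. Solving the full subproblem exactly usually yields fewer successful starts per gradient evaluation, probably because it follows Gauss-Newton's curvature errors more faithfully.

With bound-scaled gradient g and Hessian approximation H, orthonormalize g and −H⁺g into Q. Minimize gᵀQq + ½qᵀQᵀHQq within the trust radius, then unscale Qq to get the step.

Results vary between labs, so pilot both solvers from identical starts. Compare how many finish within two negative log-likelihood units of the best pooled fit, both in total and per gradient evaluation.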